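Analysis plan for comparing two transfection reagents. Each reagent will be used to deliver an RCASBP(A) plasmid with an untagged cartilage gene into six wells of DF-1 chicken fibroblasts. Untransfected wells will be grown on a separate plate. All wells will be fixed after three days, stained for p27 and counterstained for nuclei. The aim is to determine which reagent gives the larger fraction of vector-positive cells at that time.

The outcome will be p27-positive cells divided by total nuclei in each well, with the threshold set from untransfected wells. Gag staining can mislead in material from ordinary chicken flocks, where endogenous subgroup E proviruses produce patchy signal that differs among embryos, and subgroup-specific envelope detection is then needed. DF-1 cells, however, derive from line 0 chickens, which lack those loci. Staining above background will therefore be attributed to the vector without an additional envelope assay. We will report the difference between reagents with a confidence interval, treating wells as replicates.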